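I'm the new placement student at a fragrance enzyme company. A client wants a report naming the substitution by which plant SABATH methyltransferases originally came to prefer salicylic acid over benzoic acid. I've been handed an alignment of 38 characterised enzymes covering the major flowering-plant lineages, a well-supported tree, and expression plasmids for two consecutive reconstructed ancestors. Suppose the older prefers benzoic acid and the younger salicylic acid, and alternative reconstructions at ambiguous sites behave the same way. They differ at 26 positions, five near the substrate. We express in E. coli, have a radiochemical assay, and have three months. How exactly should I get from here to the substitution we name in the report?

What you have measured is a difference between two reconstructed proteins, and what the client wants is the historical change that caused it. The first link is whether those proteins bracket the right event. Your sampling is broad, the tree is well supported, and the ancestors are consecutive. What if the switch is placed correctly, but a residue is dated wrongly? Suppose the few enzymes representing each lineage acquired the same helpful amino acid independently. With no sampled relatives showing the older state, the method would assign it to their common ancestor, perhaps confidently. Your alternative reconstructions would inherit that mistake, and introducing the residue could still reverse preference beautifully. You would have shown what it can do while misreporting what happened.

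Nothing in these 38 sequences can tell you whether that has occurred, and there is no known safe sample size. Early-branching members within each lineage would be revealing: if they lack the residue while separate nested groups carry it, later convergence becomes the better explanation. Public sequences let you look well within three months.

Begin by expanding the alignment to hundreds of homologs or more and reconstructing both ancestors again. Test the substitutions that now map to the branch in the revised older protein, measuring both acids. Report the one that shifts preference as the likely original change, provided its placement holds when you subsample the enlarged dataset.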